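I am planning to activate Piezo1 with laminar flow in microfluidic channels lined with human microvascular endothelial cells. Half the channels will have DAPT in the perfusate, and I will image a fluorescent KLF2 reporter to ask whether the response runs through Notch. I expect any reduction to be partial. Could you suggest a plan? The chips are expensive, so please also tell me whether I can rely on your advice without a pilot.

First measure flow-evoked calcium with DAPT and with vehicle, at your intended shear, dose and timing. Use fura-2, include no-flow controls, and compare areas under the baseline-subtracted 340/380 ratio. In static cardiac microvascular cultures, DAPT given with the Piezo1 agonist Yoda1 lowers the calcium response, by about 30% on limited evidence. If that carries over to flow, a dimmer reporter might reflect a weaker input.

Include 5 µM GI254023X in both the calcium and reporter runs. In those static cultures, this ADAM10 inhibitor suppresses Notch1 cleavage without measurably changing calcium. Confirm that both drugs reduce cleaved Notch1 in your channels, against a shared vehicle control.

You can rely on the reasoning without a pilot. A modest loss with DAPT cannot alone establish Notch dependence, and subtracting the percentage calcium drop is not a valid correction. What either drug does to calcium under shear is not established, so spend your pilot chips there.

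If DAPT spares calcium, this confound is unlikely. If it does not, credit the pathway only when a calcium-sparing blocker also dims the reporter, and otherwise report the result as inconclusive.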